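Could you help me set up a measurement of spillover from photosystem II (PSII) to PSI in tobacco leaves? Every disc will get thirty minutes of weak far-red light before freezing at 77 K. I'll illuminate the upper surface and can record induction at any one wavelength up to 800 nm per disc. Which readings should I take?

Most people would worry about discs freezing in different light states, but your uniform pretreatment covers that.

I'd look instead at measuring one band on top of something broader, since whatever lies beneath gets included in the total. In NMR of fecal extracts, a wide background, probably macromolecular, inflates metabolite peaks in this way, especially small ones.

Beneath your PSI band lies direct PSII fluorescence, and its rise during induction would make you overstate spillover. In leaves it forms a shallow slope that continues after PSI has dropped away. Moving redward thus helps only until about 750 nm, after which the PSII share climbs again.

Start with replicate fresh discs at 690, 730, 740, 750, 760, 770 and 780 nm, finding R = Fv/Fm for each, and scan an Fm emission spectrum. Use the wavelength of lowest R for PSI. Next, model the PSII share as γ = (a + bλ)/Fm and fit R = γR690 + (1 − γ)RI over 730–780 nm. Check that RI, the pure PSI value, falls below all your readings. Your spillover fraction is then (R/R690 − γ)/(1 − γ).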